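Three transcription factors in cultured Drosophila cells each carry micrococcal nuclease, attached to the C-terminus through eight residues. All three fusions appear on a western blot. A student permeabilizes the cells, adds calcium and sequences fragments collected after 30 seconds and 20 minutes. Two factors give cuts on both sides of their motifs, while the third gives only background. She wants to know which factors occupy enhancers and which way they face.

**Is the third factor unbound?** Not necessarily, since its nuclease may not reach DNA. Rebuild the shared cassette with roughly 33 linker residues, counting an intervening 3×FLAG. That length rests on a few yeast proteins, so verify cutting at known fly targets.

**Would further trimming orient the other two?** Not reliably, and it could stop their cutting. Try N-terminal fusions instead. Two-sided cuts do not exclude oriented binding.

**Which sample should she interpret?** She should use the 30-second sample, reading direction at strong motifs. Late peaks with poor motifs require separate evidence of binding.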